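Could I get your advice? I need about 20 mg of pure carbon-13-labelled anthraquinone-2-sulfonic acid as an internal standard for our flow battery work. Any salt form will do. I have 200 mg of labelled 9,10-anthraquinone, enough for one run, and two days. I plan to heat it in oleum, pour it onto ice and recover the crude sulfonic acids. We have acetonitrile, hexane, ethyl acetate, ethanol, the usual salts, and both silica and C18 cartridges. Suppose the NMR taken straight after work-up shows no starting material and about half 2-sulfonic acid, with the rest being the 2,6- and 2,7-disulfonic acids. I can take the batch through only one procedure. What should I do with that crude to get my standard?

Starting from 200 mg of anthraquinone, I have just under a millimole, so half conversion to the monosulfonic acid means roughly 140 mg before handling losses. Only 20 mg is needed, which lets me sacrifice most of the yield for purity. With no starting material left, the job is to separate one sulfonate group from two, while removing residual sulfuric acid and salts that the NMR would miss.

Silica looks unpromising, because these compounds remain ionised and would stick or streak with the available solvents. Salting out is more tempting, since the sodium monosulfonate is sparingly soluble in water. However, with half the mixture being disulfonates, the 2,6-isomer could come down too, and a contaminated precipitate would need a second procedure that I cannot afford.

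On C18, the difference in charge works for me. The monosulfonate retains an unsubstituted hydrophobic ring, whereas both disulfonates carry a charge at each end and should elute considerably earlier. It does not matter whether those two separate from each other. I could worry that the product will run straight through, but the anthraquinone core should hold it from water, especially with salt present. Strong acid could damage the packing, although neutralising removes that problem. Overloading is the more credible risk.

I would therefore use C18. Dissolve the crude in enough water to keep it in solution, neutralise with sodium bicarbonate, and load onto a cartridge conditioned with acetonitrile and then water. Wash out the salts with water, raise the acetonitrile in small steps to about 30%, and collect the later ultraviolet-absorbing band in small fractions. My two precautions are to keep the organic load near 1% of the sorbent mass, using only part of the crude if necessary, and to check the central fractions by NMR before pooling and drying to constant weight. I am fairly confident this will give over 20 mg of pure sodium salt within two days.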